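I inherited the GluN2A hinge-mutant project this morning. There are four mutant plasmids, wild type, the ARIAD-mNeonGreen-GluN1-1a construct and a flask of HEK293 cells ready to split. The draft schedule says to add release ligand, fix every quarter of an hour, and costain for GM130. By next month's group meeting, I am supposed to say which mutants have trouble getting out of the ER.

What would wild type look like on that schedule? Probably a flat line. GluN1/GluN2A makes it to the surface within the hour without piling up in the cis-Golgi, so a completely stuck mutant could look just the same. The schedule would suit GluN1/GluN3A, which does pile up.

I need to measure what arrives outside. I'll transfect GluN1 and GluN2A at 1:2, wait a day, and give half the coverslips 1 µM ligand for 60 minutes. Then I'll fix for seven minutes in 4% paraformaldehyde, skip permeabilization, stain with anti-mNeonGreen and a far-red secondary, and refix. My number per cell is background-corrected far-red over native green, relative to released wild type. I want at least 50 cells per condition from separate transfections, with the logs analyzed by variant and ligand.

Not every lab sees the same pattern, so I'll try wild type both ways first, with GluN3A at 0 and 30 minutes to prove the Golgi measurement works. If a mutant comes out low, I'll check antibody uptake before blaming ER exit.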